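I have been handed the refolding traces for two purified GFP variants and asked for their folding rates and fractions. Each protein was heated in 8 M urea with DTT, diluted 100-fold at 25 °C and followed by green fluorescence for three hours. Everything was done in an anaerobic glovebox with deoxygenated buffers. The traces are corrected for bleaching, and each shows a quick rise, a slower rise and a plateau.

The natural first move is to fit two exponentials and call both folding. Would anything spoil that? In aerated buffer, immature protein can apparently refold and then form its chromophore, adding a slow phase that does not belong in the folding fractions. That reaction needs oxygen, though, and these samples stayed in the glovebox. Their recovering signal comes from chromophores that already existed. I will fit the two exponentials, inspect the residuals and report both rates as folding, with each fraction equal to its amplitude divided by the total.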